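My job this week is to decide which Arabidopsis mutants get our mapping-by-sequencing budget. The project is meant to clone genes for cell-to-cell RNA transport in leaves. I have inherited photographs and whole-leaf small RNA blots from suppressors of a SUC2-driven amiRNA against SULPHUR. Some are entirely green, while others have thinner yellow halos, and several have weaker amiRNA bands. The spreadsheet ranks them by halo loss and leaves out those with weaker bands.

Mapping will only find transport genes if this shortlist contains transport mutants, and both filters could throw those away.

Halo loss is a poor ranking. Part of the halo comes from RNA that entered the phloem through primary plasmodesmata and unloaded in young leaves. A serious secondary plasmodesmata defect might therefore sit near the bottom of my spreadsheet.

Before paying for sequencing, I'll cross candidates to an ATML1-driven reporter and recover homozygous mutants without the SUC2 construct. Epidermal amiRNA must then cross secondary plasmodesmata to bleach the mesophyll. I want partly regreened blades, with a smaller chlorotic fraction of the rosette than the reporter parent, ideally with epidermal SULPHUR still silenced.

The lines with weak bands go back in, because reduced abundance and reduced movement can coexist. For each I'll calculate mesophyll amiRNA divided by epidermal amiRNA, alongside the parent and a hemizygous reporter as a low-dose control.

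Lines with a lowered ratio and unchanged AGO1 loading get mapped first. They may affect general trafficking, so I'll also test carboxyfluorescein movement across the leaf.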